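Read only the last sample from a simulated digestion, and you might decide that an oily formulation kept its drug dispersed throughout. With some formulations, the drug drops out of the watery phase minutes after enzyme is added, and later partly returns. Possibly the first digestion products briefly overwhelm the fluid's capacity to dissolve them.

Immunologists meet something similar when comparing T cell receptors by the activation marker CD69. The marker builds towards a ceiling, so overnight a weak receptor can draw level with a strong one. At about four hours, while the response is still climbing, the two can be told apart.

The mechanisms differ, but in both cases continued change shrinks an early effect before anyone measures it.

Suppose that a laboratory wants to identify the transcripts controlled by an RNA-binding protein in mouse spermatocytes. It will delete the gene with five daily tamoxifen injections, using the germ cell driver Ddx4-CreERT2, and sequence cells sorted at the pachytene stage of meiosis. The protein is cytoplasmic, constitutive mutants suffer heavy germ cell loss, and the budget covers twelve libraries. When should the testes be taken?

Tamoxifen starts the clock, as enzyme or stimulation did, and the early effect is a population without the protein. What could erase it is the death of those cells. A late sort would then gather cells that escaped deletion, and their normal transcripts would suggest that the protein controls little.

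Such a protein can vanish in days, with no cell division. When deficient cells die and none replace them, their share peaks early and declines. Before sequencing, the laboratory should stain sections every second day from the last injection to day 8, recording pachytene numbers and protein loss. It should sort on the earliest day when most cells are negative and numbers approach those of treated controls. Day 2 is a sensible guess, though it rests on just one gene.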